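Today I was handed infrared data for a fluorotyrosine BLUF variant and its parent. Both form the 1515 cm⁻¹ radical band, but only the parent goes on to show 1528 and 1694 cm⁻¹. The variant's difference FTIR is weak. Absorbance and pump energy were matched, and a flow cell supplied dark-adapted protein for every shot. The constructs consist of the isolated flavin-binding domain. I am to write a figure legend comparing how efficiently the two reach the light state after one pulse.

I know this pattern can mislead when someone uses it to declare an enzyme inactive under a lamp. Continuous light can pile up a long-lived state from a tiny yield, and molecules that are lit-like beforehand drop out of a difference spectrum. A claim about catalysis would need rates in darkness and steady light.

Am I making such a claim? These constructs have no catalytic domain, and my legend concerns conversion after one pulse. Each shot meets fresh protein, so nothing accumulates. Yield per excitation is exactly what the experiment reports, and I can read it in the ordinary way.

I will normalize both datasets to the initial flavin bleach, fit the radical's rise and decay, and compare the late 1694 cm⁻¹ amplitudes. Dividing the variant's detection limit by the parent's amplitude gives an approximate upper bound on relative yield. No turnover assay is called for.

My legend will read: "The variant forms the anionic radical, but yields no detectable neutral radical or light state within the measured time window."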